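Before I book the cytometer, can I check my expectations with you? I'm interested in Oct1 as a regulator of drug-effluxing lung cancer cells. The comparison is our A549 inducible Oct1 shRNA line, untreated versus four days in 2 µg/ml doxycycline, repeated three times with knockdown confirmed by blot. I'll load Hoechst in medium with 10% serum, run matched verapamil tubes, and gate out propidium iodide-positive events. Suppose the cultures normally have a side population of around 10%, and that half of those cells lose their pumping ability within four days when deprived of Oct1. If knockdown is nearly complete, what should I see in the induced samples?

Let's start with 100 live cells, ten of which pump out enough Hoechst to sit in the side population. If we remove Oct1 and five stop pumping, those five take up more dye and join the main population. They are still alive, so our denominator stays at 100.

Now we should ask whether doxycycline, or expressing any hairpin, could shrink that tail independently of Oct1. Doxycycline can impair mitochondrial translation at this dose, and the pumps need ATP. To change our prediction substantially, though, it would have to disable another two or three of the remaining five cells. Our 2 µg/ml is only about 4 µM, an ordinary induction dose, and well-fed A549 cells can support their ATP through glycolysis. We also have no particular reason to expect a hairpin alone to stop efflux. An induced non-targeting line would strengthen the attribution to Oct1, but we would expect little shift in it.

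We should also consider the gate. A549 efflux relies heavily on ABCG2, which verapamil blocks less effectively than ABCB1. That would matter if the inhibited tubes kept so much of their tail that we couldn't place a boundary. At the high concentrations customary for this assay, verapamil usually reduces it enough, and Ko143 is an option if it doesn't. Incomplete inhibition in those tubes would not alter pumping in our test samples.

So we should see the side population fall from about 10% to about 5% of live cells, or slightly above that if a little Oct1 function remains. The lost cells should reappear in the Hoechst-bright main population, and the remaining tail should still shrink with verapamil.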